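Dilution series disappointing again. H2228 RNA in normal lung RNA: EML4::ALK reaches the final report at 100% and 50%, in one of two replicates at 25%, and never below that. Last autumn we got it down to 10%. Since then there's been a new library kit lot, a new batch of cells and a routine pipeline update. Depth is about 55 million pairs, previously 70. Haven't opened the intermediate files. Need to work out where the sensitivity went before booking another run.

My best bet is the pipeline update, which is also free to test. Dropping from 70 to 55 million pairs costs only about a fifth of the supporting reads, too little to explain this alone.

First I'll search the 25% and 10% raw caller outputs and discarded calls for ALK. If the fusion is there with decent support, I need to find the filter that removed it, checking minimum reads, FFPM cutoff, caller agreement and the known fusion rescue list. Then I'll run last autumn's FASTQs through the new pipeline, both whole and downsampled to 55 million, and the new FASTQs through the old version. If the loss follows the software, I'll restore the setting or pin that version.

If it follows the data, I'll compare the undiluted samples. Fewer junction reads per million and lower ALK 3′ expression, with similar library metrics, would point to the cells, so I'd check STR and mycoplasma and thaw an earlier vial. Higher duplication or shorter inserts would suggest the kit lot or degraded RNA. If the undiluted samples match, I'll requantify both RNAs by Qubit and remake the mixes.

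If it's still unclear, I'll compare old and new RNA by fusion RT-qPCR before testing kit lots side by side. Last autumn's 10% FASTQs should become my test for every update.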